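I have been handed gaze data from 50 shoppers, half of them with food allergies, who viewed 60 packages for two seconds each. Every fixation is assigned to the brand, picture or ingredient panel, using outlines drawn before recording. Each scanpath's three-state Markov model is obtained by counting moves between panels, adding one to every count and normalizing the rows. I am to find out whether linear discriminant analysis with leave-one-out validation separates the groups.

Do I need to refit under many seeds? That matters when hidden states are estimated from random starting values, because significance can then depend on the start. Here the states are fixed panels and the probabilities come from counts. Every run will produce identical features, so one fit is enough.

I will go ahead as usual, cross-validating each package with few features and all preprocessing learned inside the training folds. Then I will shuffle allergy labels across shoppers 2,000 times, check that shuffled accuracy is near 50%, and report the accuracy with its p-value.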